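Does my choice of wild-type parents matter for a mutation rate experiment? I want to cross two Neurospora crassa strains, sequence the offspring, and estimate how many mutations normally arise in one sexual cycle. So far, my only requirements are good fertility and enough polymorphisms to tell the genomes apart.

Yes, because a wild-type label does not guarantee repeat-induced point mutation (RIP), the source of most sexual-cycle mutations. The usual mapping partner, Mauriceville (FGSC2225), is largely deficient, and a proficient mate does not restore its activity. Including it roughly halves your estimate.

Check each candidate's rid gene, which RIP requires, and run a pilot cross. Assign new mutations to parents using nearby polymorphisms, and look in each genome for clustered C-to-T or G-to-A changes in repeats. Base your typical rate only on genomes that pass, across several crosses, and report deficient genomes separately.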